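Any requirement modelled on typical cases will undercount those that lack the required trait. Thetis cells in mice are normally identified by the marker RORγt, but one subset expresses it so weakly that many members are excluded. The remedy is to identify that subset by other features and report the marker separately.

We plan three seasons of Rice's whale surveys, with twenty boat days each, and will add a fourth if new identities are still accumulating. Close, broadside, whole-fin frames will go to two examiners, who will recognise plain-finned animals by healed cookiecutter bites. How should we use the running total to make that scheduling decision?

The total inherits whatever the initial screen gets wrong.

| Part | Cells | Whales |
|---|---|---|
| Requirement | Marker signal | Broadside fin |
| Designed for | Bright subsets | Fin outlines |
| Wrongly excluded | Dim cells | Angled scar views |
| Undercounted | Subset members | Resightings |

Missed resightings become false new identities, so here the total errs upward and could prompt a needless season.

Oblique views can display depressed bites better, probably through shading, although the gain is unmeasured. Before plotting the total, keep all frames with readable features, at any angle or distance. Grade body marks on focus (1, 4 or 9) plus contrast (1, 3 or 9), with lower sums better, and score angle and fin visibility separately. Merge identities when both examiners agree on multiple marks, and schedule from the corrected total.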